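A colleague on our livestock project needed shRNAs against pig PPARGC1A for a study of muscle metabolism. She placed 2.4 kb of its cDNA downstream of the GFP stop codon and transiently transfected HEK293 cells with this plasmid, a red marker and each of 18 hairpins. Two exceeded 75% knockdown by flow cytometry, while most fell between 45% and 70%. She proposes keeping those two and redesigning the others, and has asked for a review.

Retest the existing hairpins on separate reporters carrying about 400–650 bp each before redesigning any. A 2.4 kb insert can conceal good activity, and the penalty tends to grow with a site's distance from GFP. Both the pass list and the order may therefore be wrong. Her middling candidates matter most, since a shortfall of ten to twenty percentage points could put a good hairpin below the cutoff.

The repeat should run as follows.

1. Locate all 18 sites and divide the native sequence into pieces of that size, omitting stretches with no sites.
2. Set the ends so that sites lie near GFP but retain a few dozen flanking bases. Where possible, include one shared site in adjacent pieces.
3. Clone the pieces individually into the same backbone, in the sense direction, just after the GFP stop codon.
4. Transfect each hairpin with its corresponding reporter and the untargeted red marker. Run empty-vector and non-targeting controls for every piece, since starting brightness can vary.
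5. Read the cells at 48 hours. Multiply the percentage positive by their geometric mean fluorescence to obtain green (G) and red (R) indices.
6. Calculate 100 × [1 − (G/G₀)/(R/R₀)], taking G₀ and R₀ from that piece's empty-vector control.
7. Prefer knockdown above roughly 75% with R/R₀ near one, because hairpins can shift fluorescence nonspecifically, often upwards.
8. Graph knockdown against distance from GFP and inspect the shared sites. If far sites lag or pieces disagree, move those sites closer and measure again. Count gaps smaller than the disagreement between pieces as ties.

This advice rests on limited evidence from other target sequences, so she should check the finalists against the native transcript in pig muscle cells. A poor reporter score at a distant site does not mean that the site is poor in the endogenous mRNA.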